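Does a weak response mean that there was little to respond? A reagent that modifies a cysteine on a transporter's cytoplasmic side can block binding only partly, yet block it fully once more detergent opens the cell membrane. In general, a response measures delivery as well as the target.

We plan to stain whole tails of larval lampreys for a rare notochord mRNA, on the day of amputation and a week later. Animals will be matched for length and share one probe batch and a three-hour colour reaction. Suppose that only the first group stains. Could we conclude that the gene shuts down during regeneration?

Delivery changes along with the variable under study, and the less penetrable specimen tends to read lower. The healed surface here corresponds to the cell membrane, and the amputation wound to the detergent's holes. Shutdown could therefore be an illusion, though in lampreys this is only a suspicion.

Draw no conclusion until the method has been calibrated on healed tails. In Xenopus, notochord signal missed a day or two after cutting is recovered by 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole. Start there, and also slice open some week-old stumps after fixation. If access is the trouble, their notochords should stain with antisense probe but not with sense.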